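## A gel that fails with endothelial cells alone can work with organoids

Endothelial cells alone form dense networks in 40% Geltrex and barely connect in 80%. Yet organoids embedded with those cells in 80% gel develop surface networks. Softer gel has a cost: 60% droplets break easily during collection and shaking. Choosing from an endothelial-only plate assay therefore rejects a workable concentration and steers you toward fragile droplets.

This happens with human brain endothelial cells and cerebral organoids. Watch for it whenever you optimize a gel in still wells without tissue, then use it for floating, shaken co-cultures.

## What changes in the droplet

The droplet shrinks during culture, and denser gel shrinks more slowly. One possible explanation for the networks is that gel breakdown delivers the cells to the organoid surface. Alternatively, the organoid's own signals and endothelial cells may make the difference.

Softer gel still favors branching. On organoids, 60% gives generally more branched networks, while 95% gives wider, sparser, discontinuous vessels. So 80% is a workable compromise with handling, though not a known optimum.

## Embedding at 80%

1. On day 8, mix 5 µL of cold suspension containing 50,000 endothelial cells with 20 µL of cold Geltrex per organoid.
2. Embed the organoid and set for 30 minutes at 37°C.
3. Feed with one part endothelial medium to seven parts organoid medium, plus 50 ng/mL VEGF.
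4. Shake at about 85 rpm from day 11 to day 40.

This recipe as a whole gives less cell death than standard culture and more internal endothelium, mostly near the edges.

## Other lines, gels and shakers

The method also gives networks on cortical organoids and with iPSC-derived endothelial cells. Depending on the stem cell line, organoids can form fewer networks, or form them even without added cells. The ranking of concentrations on organoids is known only for a line of the second kind.

The breakage limit may shift with gel lot, handler or shaker, and other matrices and tissues need their own comparison. With Geltrex, embed about ten organoids each in 60% and 80% gel at the same cell dose, plus an 80% group without added cells in the same medium. Count broken droplets through collection and shaking, then stain for CD31 at day 40, using the last group to see what the added cells contribute.

For shaken brain organoids, start at 80% Geltrex even if it fails your plate assay. Go softer only if those droplets survive your handling and give better networks on organoids.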